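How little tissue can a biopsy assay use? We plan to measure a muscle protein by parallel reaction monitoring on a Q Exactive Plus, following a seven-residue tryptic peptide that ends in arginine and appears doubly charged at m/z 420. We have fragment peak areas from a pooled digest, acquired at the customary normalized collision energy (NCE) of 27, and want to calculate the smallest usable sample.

The tissue required depends on fragment signal per amount of peptide. That signal is proportional to the fraction of precursors that cleave, multiplied by the fraction of useful fragments that survive. Raising collision energy (CE) increases the first factor but reduces the second.

A short peptide with a mobile proton probably cleaves almost completely at low energy. Beyond that point, survival controls the product and signal falls. If that point lies below the lowest available setting, only the decline is visible.

The usual conversion, CE ≈ 27 × (420 ÷ 500) × 0.9 ≈ 20, contains no term for fragility. Our argument cannot supply the right number, but limited experience places it at 10-12 for such peptides. The existing areas therefore probably overstate the tissue needed.

It follows that you should begin at the instrument's floor, direct CE 10, and add 2 per injection until signal clearly decreases. Report a maximum at 10 as instrument-limited. Select the final energy using a fragment that is clean in muscle digest, keep qualifiers measurable, and compare with NCE 27 in triplicate. Then determine the tissue requirement at the better setting.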